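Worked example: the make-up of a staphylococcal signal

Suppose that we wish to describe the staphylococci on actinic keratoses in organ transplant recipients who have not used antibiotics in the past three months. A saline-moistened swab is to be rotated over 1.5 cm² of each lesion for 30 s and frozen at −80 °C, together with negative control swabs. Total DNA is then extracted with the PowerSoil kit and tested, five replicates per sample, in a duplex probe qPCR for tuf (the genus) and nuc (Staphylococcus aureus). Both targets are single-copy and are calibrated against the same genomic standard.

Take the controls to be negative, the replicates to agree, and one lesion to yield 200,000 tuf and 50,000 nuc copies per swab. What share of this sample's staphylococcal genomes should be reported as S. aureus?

The obvious reading is 50,000 divided by 200,000, or 25%. Each S. aureus genome contributes one nuc and one tuf copy, while every other staphylococcal genome contributes only tuf. The tuf count therefore already includes S. aureus and is the correct denominator.

This reading could be undone if the two targets were recovered or measured with very different efficiencies. Swabbing collects only some of the bacteria, and extraction loses more, particularly as staphylococci have tough walls. However, both targets come from the same swab and extract, so shared losses cancel. To distort the ratio substantially, S. aureus would have to break open much more or less readily than its relatives. PowerSoil uses mechanical bead beating, and these species have broadly similar walls, so a large difference is unlikely.

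At the measurement step, calibration against the same genomic standard puts both targets on one scale, and any error in that standard's stated concentration also cancels. The counts are well above the range where chance sampling of a few molecules matters, the replicates agree, and the negative controls give no sign of contamination.

The simple calculation holds. We should report S. aureus as about 25% of this sample's staphylococcal genomes, with the remaining 75%, about 150,000 genomes per swab, belonging to other staphylococci.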